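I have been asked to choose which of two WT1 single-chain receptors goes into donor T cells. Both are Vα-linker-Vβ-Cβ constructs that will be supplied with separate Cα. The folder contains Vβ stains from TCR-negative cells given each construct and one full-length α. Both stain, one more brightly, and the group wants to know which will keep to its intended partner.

I cannot reject either from these stains, because almost any α rescues this format when nothing competes. I need to see what survives a nonparental full-length β and the intended Cα. Once Cα is present, Vβ also counts correct assembly, so I will silence each construct with a CDR3α point mutation, verifying retained expression and lost multimer binding. Binding restored by its parental α will then mean Vα replacement. I will favor little restoration under competition, alongside strong binding by the unsilenced version, and confirm the choice in donor cells.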